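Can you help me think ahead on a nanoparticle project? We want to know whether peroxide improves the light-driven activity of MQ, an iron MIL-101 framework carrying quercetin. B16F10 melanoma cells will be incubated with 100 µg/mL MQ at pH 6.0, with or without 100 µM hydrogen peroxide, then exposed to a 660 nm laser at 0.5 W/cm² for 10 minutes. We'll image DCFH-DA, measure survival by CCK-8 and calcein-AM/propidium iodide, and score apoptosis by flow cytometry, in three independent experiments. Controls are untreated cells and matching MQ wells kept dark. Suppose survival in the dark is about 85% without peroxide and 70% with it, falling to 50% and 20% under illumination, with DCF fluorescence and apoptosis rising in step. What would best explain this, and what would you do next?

Your exposure delivers 300 J/cm², and there is no laser-only group, so I first wondered whether light alone could account for the killing. Water and most cell components absorb weakly at 660 nm, and this irradiance usually causes little death without a sensitiser. Melanin in B16F10 cells absorbs some, but unless your cultures are heavily pigmented, a thin monolayer under medium should warm very little. Light alone would have to kill roughly 40% of the cells, and about 70% with peroxide, which is unlikely.

The useful comparison is each illuminated group against its dark partner. Without peroxide, light leaves 50/85, or about 59%, surviving. With peroxide, it leaves 20/70, or about 29%. If peroxide simply added independent toxicity, you would expect about 41% survival in the combination. Your 20% is half that, so, provided it holds across the three experiments, peroxide enhances the light-dependent killing.

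The best explanation is photodynamic activity combined with iron-driven peroxide chemistry. At mildly acidic pH, the framework's iron can generate radicals from peroxide, consistent with the modest extra toxicity in the dark. Illumination can promote reduction of Fe(III) to Fe(II), speeding hydroxyl radical production. Peroxide decomposition may also supply oxygen for singlet oxygen formation. Rising DCF fluorescence and apoptosis fit oxidative killing, although DCF cannot identify the species responsible.

Next I would separate those routes. Use EPR spin trapping for hydroxyl radicals and a singlet oxygen probe, and measure dissolved oxygen after adding peroxide to MQ. Then test whether catalase removes the enhancement and an antioxidant rescues survival. Compare MQ with bare MIL-101, free quercetin and particle-free wells under the same light and peroxide conditions to see what each component contributes. Finally, titrate peroxide downwards to find how little is needed for the benefit.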